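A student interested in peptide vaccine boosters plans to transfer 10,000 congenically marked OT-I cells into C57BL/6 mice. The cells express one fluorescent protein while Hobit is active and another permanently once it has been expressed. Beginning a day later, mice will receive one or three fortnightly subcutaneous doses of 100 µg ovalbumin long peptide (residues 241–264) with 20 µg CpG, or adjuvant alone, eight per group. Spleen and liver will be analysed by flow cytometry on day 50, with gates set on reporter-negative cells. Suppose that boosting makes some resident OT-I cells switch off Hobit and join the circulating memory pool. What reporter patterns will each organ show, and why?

The transferred naive OT-I cells begin with neither colour. Residues 241–264 contain SIINFEKL, so cross-presentation with CpG will prime them. Descendants that express Hobit, notably liver resident cells, acquire both colours. If they later silence Hobit, the activity reporter decays or is diluted over days, while the permanent label passes to all their progeny. Doses fall on days 1, 15 and 29, leaving three weeks for that decay and for redistribution through the blood.

One concern is that ovalbumin could produce a response unlike that to another vaccine peptide. That would limit extrapolation of its size and timing, but the question concerns OT-I cells responding to their own antigen, so it does not alter the prediction.

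The permanent label could also enter the circulation through effectors that expressed Hobit briefly without ever settling. This background would have to label most circulating cells to obscure the change, which is unlikely given Hobit's strong association with the resident lineage in mouse CD8+ cells. The single-dose group provides a baseline, although the label strictly records past expression rather than past location. Finally, liver resident cells are preferentially lost during isolation. That lowers their measured share, but losses would have to be nearly complete to erase the pattern.

After three doses, the liver should therefore contain a prominent double-positive resident population, largely CD69-positive and CD62L-negative, alongside permanent-only and double-negative cells passing through its blood. The spleen should contain mainly double-negative memory cells, few double-positive cells, and more permanent-only cells than after one dose. That increase is the expected trace of former residents and their progeny. Liver resident numbers need not fall, because boosting also generates new ones. Single-dose mice should show liver double-positive cells but fewer permanent-only cells, while adjuvant-only mice should yield very few OT-I cells, essentially all unlabelled.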